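Can a country improve its heart attack survival without saving anyone? On paper it can. If patients who die in the emergency department are billed as outpatients, they vanish from inpatient records. That country then looks safer than one which counts them, although both define the disease identically.

What is general here is that entry into a dataset can depend on a trait tied to the thing being measured, and two collectors can set the entrance differently.

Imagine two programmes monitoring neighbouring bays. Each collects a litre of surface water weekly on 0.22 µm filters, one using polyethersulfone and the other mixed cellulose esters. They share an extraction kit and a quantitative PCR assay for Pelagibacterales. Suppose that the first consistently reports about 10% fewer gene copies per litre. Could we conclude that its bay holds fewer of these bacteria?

Each programme measures only what its collector admits. The membrane is our billing rule, and slender cells slipping through are the patients who never enter the records. Matching pore ratings protect us no better than matching disease definitions did.

How many slip through is something we have to know from measurement. In coastal water, about a tenth of prokaryotes pass: 9-15% for polyethersulfone, and roughly 1-8% for mixed cellulose esters. The escapees are unusually small, and Pelagibacterales are overrepresented among them. Both programmes will read low, the first probably more so, and the bays could be identical.

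So withhold the ecological conclusion. Have both teams use one membrane type and volume, and count filtrate against whole water for each batch. Because that overall ratio won't correct a particular taxon, they should also catch the filtrate's cells on 0.1 µm, assay those, and compare the bays on the summed copies.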